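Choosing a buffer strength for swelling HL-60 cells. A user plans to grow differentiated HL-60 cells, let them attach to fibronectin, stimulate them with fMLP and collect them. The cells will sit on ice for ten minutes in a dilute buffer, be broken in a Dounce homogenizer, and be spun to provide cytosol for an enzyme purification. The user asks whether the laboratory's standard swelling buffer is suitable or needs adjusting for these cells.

A drop in osmolarity does not always produce a detectable rise in membrane tension. Adherent, chemoattractant-stimulated HL-60 cells keep their polarity at 140 mOsm and show no measurable increase in tether force, whereas 70 mOsm raises force and removes polarity. That matters when someone dilutes the medium around living cells and attributes their response to tension. Such experiments call for force measurements at several doses, particularly as the response is not uniform among labs.

Here the cells are going into a homogenizer. The buffer's job is to make them easier to break, and the product is cytosol for a purification. Nothing will be concluded from the tension their membranes reach along the way, so a force measurement would not affect any decision.

Use the standard buffer with its usual protease inhibitors. Swell the cells on ice for the planned ten minutes, homogenize with the tight pestle, and spin out nuclei and unbroken cells. Clear the membranes by high-speed centrifugation, keep the supernatant cold, and continue with the purification.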